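When you count or sort cells from dissociated vessels using a lectin as the endothelial marker, the lectin may be labelling a different cell type. In isolated rat brain arterioles dissociated with Liberase TM and trypsin and stained in EDTA-containing buffer, Griffonia simplicifolia lectin labels vascular smooth muscle cells and leaves CD31-positive endothelium unstained. Reading it as endothelial, as is usual in mouse brain, would then count or collect the wrong cells. Results differ between labs, however, so check the pattern in your own preparation.

The lectin-positive population is large, a little over half the live cells, because the lectin binds smooth muscle. Its size alone does not identify the cells. Why the endothelium stays unstained is unknown. A difference between rat and mouse is one possible explanation, but so is the preparation, since proteases could strip binding sites or EDTA could weaken binding. Staining both species side by side under identical conditions will settle whether species matters.

Before assigning an identity, co-stain one aliquot with the lectin and anti-CD31. Use 5 µL of lectin-FITC (Sigma L2895) in 500 µL of PBS containing 0.5% BSA and 2 mM EDTA, then anti-CD31-PE at 10% v/v in 200 µL, each for 15 minutes at 4 °C followed by a wash. Include single-stain controls and gate on live single cells. Exclude microglia and macrophages with anti-CD11b in a separate colour.

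If lectin-positive and CD31-positive cells then form separate populations, the lectin-positive cells are probably smooth muscle. Report them as presumptive smooth muscle until you have confirmed this by smooth muscle actin staining or by qRT-PCR for Acta2 and Myh11 on sorted cells. Substantial double staining means that the lectin binds your endothelium and cannot identify smooth muscle on its own. No lectin signal at all is inconclusive until the reagent and buffer pass a positive control.

This pattern is known from cortical arteriole digests of young male Sprague-Dawley rats, stained with this lectin product and buffer. Don't assume that it carries over to tissue sections, capillaries, other organs or other animals, and repeat the co-stain when you change the enzymes, buffer or lectin product.

Anti-CD31 still identifies endothelium in these digests. The lectin also remains a valid endothelial marker wherever a co-stain under your own conditions shows that it labels CD31-positive cells and spares the others.

If you have only a lectin result from such a digest, do not report it as endothelium. It may be smooth muscle, so run the co-stain before naming the cells, and count endothelium with CD31.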